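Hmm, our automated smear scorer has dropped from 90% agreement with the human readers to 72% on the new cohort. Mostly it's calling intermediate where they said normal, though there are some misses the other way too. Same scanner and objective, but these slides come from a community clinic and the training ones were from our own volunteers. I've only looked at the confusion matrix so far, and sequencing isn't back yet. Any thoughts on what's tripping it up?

My first suspect is more Lactobacillus iners in the clinic cohort. Its short, often Gram-variable cells can resemble Gardnerella, so a model trained mostly on long L. crispatus rods would push normal smears into intermediate.

Next come differences in staining or smear thickness, then unfamiliar material such as neutrophils, cocci and debris. Communities dominated by Enterococcus or Staphylococcus tend to get 0–3 from human readers, while a model finding no rods would give 4, but they're probably too rare to explain much of your drop.

Pull about 30 disagreements and 30 matches for a blinded reread, then inspect what the model counted. Short rods on well-stained slides suggest L. iners, while pink neutrophil nuclei are normal and errors clustered by batch suggest staining. Check whether the misses are mostly 3 versus 4, where humans disagree too.

Standardise staining if needed, then fine-tune on consensus-labelled clinic slides, holding out separate women for testing. Meanwhile, send intermediate calls to a human, and check errors against L. iners abundance and community subtype when sequencing arrives.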